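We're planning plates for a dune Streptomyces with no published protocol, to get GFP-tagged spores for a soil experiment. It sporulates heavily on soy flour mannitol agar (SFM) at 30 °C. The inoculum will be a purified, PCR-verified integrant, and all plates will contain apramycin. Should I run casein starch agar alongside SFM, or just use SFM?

Many would worry about losing the plasmid, but it is integrated and you are keeping it under selection.

Relying on one customary medium for an unfamiliar organism does make me pause, because supporting growth is no proof of supporting anything else. In a first conjugation, SFM can inexplicably give no exconjugants when casein starch agar gives many. That is why one compares them, tries a methylating donor too, and saves late, shiny colonies.

For that failure to hurt you, however, DNA would have to pass from donor to recipient on these plates. Your inoculum already has the plasmid in its chromosome. You need the agar only to produce spores, which you know it does. Use SFM alone, incubate at 30 °C for about a week, and harvest as usual.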